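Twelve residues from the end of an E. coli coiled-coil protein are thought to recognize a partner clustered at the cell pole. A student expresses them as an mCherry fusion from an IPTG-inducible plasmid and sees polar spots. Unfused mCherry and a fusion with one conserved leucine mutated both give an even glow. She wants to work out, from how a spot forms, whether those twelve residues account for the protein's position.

A spot appears when bound fusion stands out against the cytoplasm. For a lone peptide, site occupancy is C/(C + Kd), where C is free concentration and Kd is the dissociation constant. Weak binding leaves occupancy low.

Paired peptides can grip neighboring sites, each holding the other nearby when it lets go, which lowers the effective Kd. The native coiled coil could provide this pairing, and so, apparently, can mCherry. Her controls eliminate binding altogether, so they cannot distinguish paired from unpaired targeting.

It follows that she must hold the peptide constant and change tag association. She should compare monomeric superfolder GFP, with lysine at 206, against derivatives bearing either alanine at 206 or tyrosine at 149. Linkers, orientation and intact protein levels must match. Free tags should be diffuse, and monomerically tagged full-length protein should localize. She then scores spotted cells over fluorescent cells, about 100 in each of three cultures.

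Spots with the monomer show that added pairing is unnecessary. Spots only with the dimerizing derivatives indicate sufficiency when dimerized. This lightly tested model does not establish the native protein's oligomeric state.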